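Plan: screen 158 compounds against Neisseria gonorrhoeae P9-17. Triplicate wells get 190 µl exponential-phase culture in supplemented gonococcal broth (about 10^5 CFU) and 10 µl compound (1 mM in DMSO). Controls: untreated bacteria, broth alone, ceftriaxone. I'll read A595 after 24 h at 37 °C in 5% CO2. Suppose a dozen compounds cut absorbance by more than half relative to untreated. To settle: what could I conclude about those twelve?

Your additions give 50 µM compound and 5% DMSO, and the solvent is the first thing I'd think about. That is a lot for gonococci and could well slow their growth, while your untreated control contains none. Some of each apparent reduction may therefore belong to DMSO.

However, all 158 compounds bring the same amount of solvent. If it alone reliably halved the absorbance, nearly the whole library would score, whereas in your scenario 146 compounds do not. Those wells are effectively a large vehicle control. To manufacture your dozen, DMSO would have to pull the whole library close to the cutoff, say to 55–60% of untreated, so that ordinary scatter carried a few across. You can see that directly by comparing each hit with the median of the compound wells on its plate. Hits well below that median are compound-dependent, while any just at the edge of the main cluster are doubtful. Solvent stress could still increase a real inhibitor's apparent potency, so I'd add 5% DMSO wells and use a more concentrated stock for follow-up.

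The other issue is what absorbance at 24 hours represents. Gonococci clump and autolyse, so a lower reading need not correspond proportionally to fewer viable cells. Still, a reproducible fall of more than half against equally handled wells is a reasonable screening signal. Compound colour or precipitate would usually raise the reading, hiding hits rather than creating them.

You could call the twelve primary hits that inhibit growth of P9-17 at 50 µM in the presence of 5% DMSO, with confidence in each depending on its separation from the other compound wells. The screen would not establish killing, an MIC, selectivity or a target. Take them into dose–response testing at about 0.5–1% DMSO with a matched vehicle control, and use viable counts if you want to claim killing.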